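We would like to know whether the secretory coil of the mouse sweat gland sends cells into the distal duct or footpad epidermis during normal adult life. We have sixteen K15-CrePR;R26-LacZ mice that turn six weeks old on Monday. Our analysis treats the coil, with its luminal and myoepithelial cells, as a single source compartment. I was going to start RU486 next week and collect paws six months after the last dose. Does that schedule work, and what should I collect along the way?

Your schedule works. Induction age becomes a concern when a study needs to attribute descendants specifically to luminal cells. Adult K15-CrePR induction marks both coil layers, so such a study would call for dosing on postnatal days 5 through 9. You are counting the entire coil as one source, which makes both layers intended targets. Go ahead with the adults.

1. Assign mice to RU486 or vehicle, with baseline and endpoint animals in each group. House the treatments apart to prevent drug transfer.
2. Begin at about six weeks and treat daily for sixteen days at your approved adult dose.
3. Collect baseline paws shortly after treatment, allowing time for the reporter to appear. Stain for LacZ, and identify the layers with K8 and smooth muscle actin.
4. Confirm that both coil layers carry label and that the distal duct and epidermis do not. Labs have had mixed results with labeling patterns, so establish this in your own colony before relying on it.
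5. Leave the remaining mice for six months with no more RU486. Coil labeling should last through that interval.
6. Process the induced and vehicle endpoint paws together. Score coil, distal duct and epidermis separately, using serial sections to follow each duct, and summarize the counts by mouse.
7. Compare each region with its baseline and with the age-matched vehicle animals.

Expect the label to stay out of the distal duct and epidermis during normal maintenance. If it appears there beyond what initial labeling and leak explain, that would support a contribution from the coil. The experiment will not reveal which layer supplied a given cell, but your question does not depend on that.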